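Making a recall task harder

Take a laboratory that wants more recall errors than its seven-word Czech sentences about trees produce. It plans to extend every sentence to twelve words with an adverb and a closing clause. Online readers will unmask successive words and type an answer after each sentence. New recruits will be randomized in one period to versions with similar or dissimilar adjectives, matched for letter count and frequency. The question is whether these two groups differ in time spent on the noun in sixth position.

Compare the two new groups directly at the sixth word. Fit log(reading time) ~ similarity + (1 | participant) + (1 | item), with dissimilar adjectives coded −0.5 and similar adjectives +0.5, and include a by-item similarity slope if the data support it. For the similarity coefficient b, the percentage change is 100 × (exp(b) − 1).

Lengthening does cause trouble when a comparison reaches back to a group that read the short originals. In this online Czech task with typed answers, readers of lengthened sentences recall less and spend roughly a quarter less time on the words that stayed the same. An old short-sentence baseline would fold that gap into the effect under study.

This laboratory's comparison stays entirely within the twelve-word set. Both groups see the same total length and target position, and both come from one randomized intake. Any general shift in pace due to length, cohort or setup is common to them, so there is nothing to pilot or correct. Lengthen all the sentences, run the experiment as planned, and interpret the coefficient as the effect of adjective similarity.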